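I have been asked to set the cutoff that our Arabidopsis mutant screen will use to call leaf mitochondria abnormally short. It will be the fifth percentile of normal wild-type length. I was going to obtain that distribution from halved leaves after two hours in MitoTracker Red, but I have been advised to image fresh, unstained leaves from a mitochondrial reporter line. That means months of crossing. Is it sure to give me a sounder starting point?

Yes, it removes the staining bias. Cut Arabidopsis leaves given that long soak have longer mitochondria than unstained reporter leaves. If I built my cutoff on them, I would be defining normal from an inflated distribution, and healthy mitochondria in fresh tissue could be flagged as short. Staining more batches would only reproduce the error.

It is still unsettled whether the dye or the soaking does this, but I do not need that answer. A fresh reporter leaf meets neither.

I will grow wild type carrying SHMT-roGFP2 and cut one leaf at a time, getting it mounted and imaged in under four minutes. No leaves will wait in buffer, since that would bring the soak back. I will pool measurements from several plants and take the fifth percentile from those lengths.

The candidates must be measured the same way for the cutoff to apply, so each needs the reporter by crossing or transformation. That cost is worth paying. I will start the crosses now and collect the wild-type distribution while they grow.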